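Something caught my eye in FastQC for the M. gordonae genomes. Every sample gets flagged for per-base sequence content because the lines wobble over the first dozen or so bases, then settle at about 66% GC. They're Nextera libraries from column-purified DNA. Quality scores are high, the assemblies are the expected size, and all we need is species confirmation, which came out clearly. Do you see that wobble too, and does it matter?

Yes, that wobble is normal for Nextera libraries, and it doesn't matter here. The Tn5 transposase has a mild sequence preference where it inserts, so the first 10 to 15 bases of the reads have a slightly skewed composition. They are real genomic bases, correctly called, which is why the quality scores stay high.

FastQC flags this module when A and T, or G and C, differ by more than 10 percentage points at any position, and fails it above 20. It assumes random fragmentation, so tagmented libraries trip it routinely. The plateau at about 66% GC is just what you'd expect for M. gordonae, and the expected assembly sizes and clear species calls agree that the data are sound.

There is no need to crop those bases or rerun anything. Cropping would make the plot look tidier, but it would discard good sequence without changing where the transposase inserted. Your usual adapter trimming is enough.

Go ahead and report the identifications. If the flag needs explaining in a QC record, you could write, "Base composition bias at the start of reads is expected from Nextera tagmentation and does not affect species identification." Adding that to the SOP will save the next person from wondering about it.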